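Milling a drug with a carrier is supposed to package it for dissolving. Yet a fragile drug can be partly lost, probably through heat and shear, while thermal, diffraction and infrared tests all suggest success. None of them establishes how much survives.

Or take antibody mapping of proteins on DNA. It can overlook occupied sites near gene starts, possibly through obstruction, and a related method overlooks them again. Tests with the same vulnerability agree even when they're wrong.

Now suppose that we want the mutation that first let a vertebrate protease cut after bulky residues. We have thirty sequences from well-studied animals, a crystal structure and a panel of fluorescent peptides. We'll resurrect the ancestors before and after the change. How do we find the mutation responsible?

Notice that everything would rest on one inferred history, and further tests resting on it would leave its faults hidden. Peptides and structure, like the powder tests, skip the prior question: was the thing actually there? Another reconstruction, like the second map, repeats the omissions.

With so few animals, independent later gains can masquerade as one old substitution. It may change cleavage beautifully, and the ancestors' specificities may be correct, yet we'd credit the wrong event.

So first search genomes and transcriptomes for all usable homologs, including early offshoots within each lineage. Rebuild the tree and ancestors. Distrust residues that early descendants lack but separate younger clades carry. Then test the revised candidates, and say "sufficient" until their placement also holds.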